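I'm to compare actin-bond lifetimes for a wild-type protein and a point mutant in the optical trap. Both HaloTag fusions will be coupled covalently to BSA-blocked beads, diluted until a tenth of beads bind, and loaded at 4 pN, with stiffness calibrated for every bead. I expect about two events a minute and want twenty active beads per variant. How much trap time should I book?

Calibration drift is the obvious worry, but per-bead calibration covers it. My estimate really hangs on "active", which assumes that protein stays only where the chemistry puts it. Any large surface can hold molecules through many feeble contacts. In single-molecule fluorescence wells, protein stuck to the walls produces signals that get scored as binding.

My wall is the BSA coat. Despite blocking and covalent coupling, a bead can bind just once, probably because load removes adsorbed protein. Such beads would fill my quota early and might make either variant look shorter-lived.

So I'll require two separate loaded events before counting a bead or using its lifetimes. At my event rate, watching for one minute misses about 40% of real molecules, and three minutes under 2%. Two hundred beads then take ten hours per variant, more if one-off beads are common, before any extended recording. I'll also book sessions for ligand-free beads incubated with each full fusion, which should almost never pass.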